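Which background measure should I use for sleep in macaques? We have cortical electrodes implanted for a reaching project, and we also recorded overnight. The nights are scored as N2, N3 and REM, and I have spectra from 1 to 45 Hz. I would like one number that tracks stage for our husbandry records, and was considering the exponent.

Try knee frequency first. Fit log10 P = b − log10(k + f^χ) alongside the peaks, then record k^(1/χ), flagging values outside your band.

In human intracranial sleep, the knee falls sharply in N3 while χ barely separates N2, N3 and REM. Straight lines suggest otherwise, being steepest in N3 overall and often in REM at 30–45 Hz, but their slopes partly reflect the bend's position.

The human evidence is thin and may not hold in macaques, so confirm the bend and compare both parameters across stages in each animal.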